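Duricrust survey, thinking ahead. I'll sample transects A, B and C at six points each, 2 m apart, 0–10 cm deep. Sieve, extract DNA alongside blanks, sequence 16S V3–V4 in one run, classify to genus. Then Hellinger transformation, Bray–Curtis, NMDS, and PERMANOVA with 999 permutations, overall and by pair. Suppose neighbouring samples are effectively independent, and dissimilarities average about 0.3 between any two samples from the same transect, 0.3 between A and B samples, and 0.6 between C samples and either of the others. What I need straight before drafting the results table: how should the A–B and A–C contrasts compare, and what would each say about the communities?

I start with what PERMANOVA responds to, which is squared dissimilarity between groups relative to that within them. An A sample is no further from a B sample than from another A sample, so those labels carry essentially no information. Treating the distances as roughly uniform, I get a pseudo-F near 1 and R² near 0.09, the chance expectation for two groups of six. For A and C, the total sum of squares is about 1.31 and the within-group part is 0.45, giving a pseudo-F near 19 and R² near 0.66.

Could unequal scatter produce that signal without a shift in composition? C would have to be much more variable than A, yet every transect has the same internal dissimilarity of 0.3. If A and C shared a centre, their cross-distances would also be about 0.3. Dispersion therefore cannot explain 0.6.

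I also wonder about reagent DNA, since duricrust can yield little biomass. Contaminants could make A and B look alike, or set a low-yield C apart, but they would need to supply a large share of the reads. The extraction blanks should expose anything that large, and nothing given suggests it.

I would draft the table expecting A–B to be non-significant, with pseudo-F roughly 1, R² roughly 0.09 and p somewhere around 0.5. A–C should be clearly significant, with pseudo-F roughly 19, R² roughly 0.66 and p around 0.002 to 0.003. That is near the limit set by the 462 distinct splits of twelve samples, and should survive correction for three comparisons. B–C should look similar, with NMDS showing A and B overlapping and C apart. A and B would show no detectable difference in genus-level relative composition, which does not prove them identical, while C would have a different average composition with similar internal variability.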